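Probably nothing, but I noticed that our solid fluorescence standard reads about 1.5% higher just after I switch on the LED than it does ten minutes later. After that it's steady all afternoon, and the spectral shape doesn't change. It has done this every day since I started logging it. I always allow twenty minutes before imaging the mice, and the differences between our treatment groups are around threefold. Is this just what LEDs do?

Yes, this is normal LED warm-up. The chip becomes slightly less efficient as it heats, so its output falls a little after switch-on and levels off once the heatsink reaches a steady temperature. A drop of 1.5% over ten minutes is entirely ordinary, and the daily repeatability and unchanged spectral shape both fit that explanation.

Your twenty-minute wait already covers it with room to spare. Even if you imaged a mouse straight after switching on, a 1.5% error would be negligible beside a threefold difference between groups. There's nothing to correct in your existing data and no reason to change the setup.

A few small habits will keep it that way:

- Take your daily reference reading after the warm-up, with the standard in the same position, so that you're comparing settled values from day to day.
- Leave the LED running between animals and block the beam if you need darkness, since it cools when switched off and will repeat some of the drift.
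- Keep the standard covered between readings, because some materials slowly bleach, which can look like a fading source.

I'd only look again if the settling began to outlast your twenty minutes or the drop grew noticeably, in which case check for a dusty heatsink or a stalled fan. Otherwise, carry on imaging. Your log already supports a line in the methods saying that the source was warmed up for twenty minutes and its stability checked against a solid standard.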